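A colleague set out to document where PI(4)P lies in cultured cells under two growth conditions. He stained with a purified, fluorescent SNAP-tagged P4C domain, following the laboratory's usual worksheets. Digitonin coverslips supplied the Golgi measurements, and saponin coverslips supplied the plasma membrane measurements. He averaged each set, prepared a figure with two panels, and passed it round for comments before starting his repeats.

The main change I recommend is to run the repeats as a single preparation. The worksheets solve a problem with anti-PI(4)P antibodies, which reveal different pools in different detergents. SNAP-P4C does not need that workaround. After warm aldehyde fixation and staining in cold saponin, it marks the plasma membrane, Golgi and endosomes in the same cell. The present design doubles the coverslips, overlooks endosomes and gives up every within-cell comparison.

The following procedure should be adopted intact, as nobody has established what makes the reagents behave differently.

Fix for 20 minutes at room temperature, using 4% paraformaldehyde and 0.2% glutaraldehyde in PBS prewarmed to 37°C. Rinse twice, then quench in PBS with 50 mM ammonium chloride for 20 minutes. Transfer to ice and wash in chilled buffer (10 mM PIPES, 10 mM NaCl, 1 mM MgCl₂, pH 7.2). Incubate for 45–60 minutes, still on ice, in buffer supplemented with 0.5% saponin, 5% BSA and 500 nM probe. Give three chilled washes. Post-fix with 2% paraformaldehyde, allowing 10 minutes on ice and another 10 at room temperature, before quenching, rinsing and mounting.

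Include markers for all three compartments. The revised figure can then report, cell by cell, mean Golgi intensity over mean plasma membrane intensity, both corrected for background. Label this a relative index, since detection efficiency may vary between membranes and protein-bound lipid is invisible. Disregard nuclear signal, which is probably nonspecific.

Support for this approach is chiefly qualitative and from HeLa cells, so verify it locally. Separate 30-minute treatments at 100 nM should preferentially remove plasma membrane signal with GSK-A1, Golgi signal with PI4KIIIβ-IN-10, and endosomal plus some Golgi signal with PI-273. Also confirm that the live pattern of GFP-P4C survives processing, choosing dim cells because heavy expression can block staining.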